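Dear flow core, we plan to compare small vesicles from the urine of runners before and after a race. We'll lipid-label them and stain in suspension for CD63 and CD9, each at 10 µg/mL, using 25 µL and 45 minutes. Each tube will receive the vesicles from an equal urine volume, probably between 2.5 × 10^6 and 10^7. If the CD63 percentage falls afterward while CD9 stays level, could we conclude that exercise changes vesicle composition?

Your design puts varying amounts of material into a small, fixed staining reaction. Where labeling depends on loading, a difference in quantity can pass for a difference in kind, and a second target need not reveal it. If post-race urine is more concentrated, those tubes may contain more vesicles and stain less completely, mimicking a loss of CD63.

For urine this is only a suspicion. With melanoma vesicles, however, 10^7 stained in 25 µL can show roughly a quarter of the CD63 positivity seen in 100 µL. Lowering the input helps, doubling the antibody may not, and CD81 and CD9 are indifferent to the volume. The mechanism is unresolved, and steady CD9 would not validate your result.

Please count the vesicles and equalize inputs. On material from both time points, test each antibody at 2.5–20 µg/mL in 25 and 100 µL across your input range, with isotypes at every dose. Interpret a fall only if it persists where neither added antibody, added volume nor reduced input raises the percentage.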